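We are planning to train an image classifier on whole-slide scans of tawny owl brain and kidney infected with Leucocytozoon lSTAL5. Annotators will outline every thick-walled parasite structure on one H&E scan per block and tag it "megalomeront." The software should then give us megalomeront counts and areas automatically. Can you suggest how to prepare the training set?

Those tags could teach the software to count parasite-filled vessels as megalomeronts. With lSTAL5, a vessel wall around apparent meronts can resemble a capsule, although the evidence is slender and, in brain, mostly morphological. Wherever no central body shows, scan further levels and an adjacent section stained for smooth muscle actin. Tag "megalomeront" when a central body lies within one enlarged host cell. Tag "intravascular cluster consistent with meronts" when none appears and actin-positive cells in or encircling the wall coincide with a lining, blood or branches. Tag the remainder "undetermined" and keep them out of both training classes.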